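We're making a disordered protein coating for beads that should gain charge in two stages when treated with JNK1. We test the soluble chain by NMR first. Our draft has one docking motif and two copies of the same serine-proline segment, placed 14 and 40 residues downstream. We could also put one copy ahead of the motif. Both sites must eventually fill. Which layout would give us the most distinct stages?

Your two copies will probably fill almost together, because JNK1 barely distinguishes those downstream distances. Moving one ahead of the motif would slow it so severely that it might remain incomplete.

Leave both where they are and change the intended late serine to threonine, the slower acceptor. Retain the prolines and matching flanks, since a favourable context can cancel threonine's disadvantage.

Support comes largely from one protein, with mixed findings elsewhere. Check your chain by measuring r = k_fast/k_slow. When the first site reaches 90%, the second will be at 1 − 0.1^(1/r).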